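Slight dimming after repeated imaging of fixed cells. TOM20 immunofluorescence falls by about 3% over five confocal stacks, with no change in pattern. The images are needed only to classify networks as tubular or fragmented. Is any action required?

No action is needed. A 3% loss over five confocal stacks is ordinary, mild photobleaching. Your classification depends on shape and connectivity, and the unchanged pattern shows that those are preserved, so use the images as they are, without bleach correction.

Carry on with the same settings. One stack per field is enough for scoring, and where you already have repeats, simply use the first.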